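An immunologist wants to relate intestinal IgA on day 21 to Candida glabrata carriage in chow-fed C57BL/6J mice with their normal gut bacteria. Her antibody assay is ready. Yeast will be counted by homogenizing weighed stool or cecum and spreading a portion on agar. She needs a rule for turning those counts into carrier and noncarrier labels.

First pilot one 10⁸-cell gavage with plain drinking water, because there may be no carriers. Three-week cecal carriage near 10³ CFU/g is known from one facility, while mice elsewhere can clear similar doses within 2–6 days, for unexplained reasons. Antibiotics would alter her bacteria.

A sample of m grams at burden B contains Bm CFU. Plating volume v from undiluted homogenate volume V yields N = Bmv/V colonies, so B = NV/(mv). For 0.05 g, V = 1 mL and v = 0.1 mL, carriers yield about five colonies. She should therefore plate replicates and label blanks "below detection."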